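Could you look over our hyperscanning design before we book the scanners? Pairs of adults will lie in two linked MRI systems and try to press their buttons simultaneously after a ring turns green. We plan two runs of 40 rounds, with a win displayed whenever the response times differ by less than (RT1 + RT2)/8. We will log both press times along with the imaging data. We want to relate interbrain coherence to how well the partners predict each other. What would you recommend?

Speeded reaction times are naturally similar from one person to the next. By calculation, independent players averaging 300 ms, with a standard deviation of 40 ms, would satisfy your rule about four times in five. Your pairs could therefore win without predicting anything, even if you never ask them to hurry. The first two steps below matter most.

1. Narrow the margin for fast presses. Express each RT in seconds from the green onset. Set A = (exp(RT) − 1)/2.5 when RT is below 1.6 s, and A = RT otherwise. Display a win when |RT1 − RT2| < (A1 + A2)/8. Leave the left side untransformed, or you will cancel the penalty. The two pieces nearly meet, so players feel no cutoff.

2. Ask participants to press together and to consider their timing before each round, and warn them that the task is harder when they respond quickly. Disclose neither the equation nor the breakpoint.

3. Make room for deliberation with a 5 s planning period and a 6 s response limit. Penalize premature and absent presses.

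4. Pilot with some pairs told to race and others told to coordinate. Expect racers still to win a little under half the time. If they match the coordinators, shrink the fast margins further without introducing a jump. This check matters because the penalty rests on little evidence and findings vary across labs.

5. Examine RT distributions and raw gaps as well as wins, since slow presses get generous margins. Look at each run separately, because performance is likely to change.

6. Combine people who never played together and rescore them. Real partners should do better. Subtract these artificial pairs' coherence to reduce what the shared task contributes.

7. Select your coherence band from the spectrum averaged across all conditions, as longer trials move the task frequency. The penalty has not been shown to increase coherence itself.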